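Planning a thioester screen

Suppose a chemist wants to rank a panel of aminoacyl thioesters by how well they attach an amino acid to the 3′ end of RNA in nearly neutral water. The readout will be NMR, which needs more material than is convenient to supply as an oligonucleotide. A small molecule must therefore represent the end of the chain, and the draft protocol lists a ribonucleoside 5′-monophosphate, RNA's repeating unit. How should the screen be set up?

The most important change is to replace the nucleotide with the plain, unprotected nucleoside. With alanine ethyl thioester at pH 6.5, a 5′-monophosphate gives much less ester than its nucleoside, whereas 3′,5′-cyclic AMP and RNA's terminal diol both react well. A screen built on the monophosphate thus risks discarding useful reagents. The nucleoside's 5′-hydroxyl is scarcely acylated and needs no protection.

Mix 20 mM nucleoside, or 2 mM for guanosine, with 200 mM thioester in 0.5–1 M MES at pH 6.5. Leave the thioester's amine free, since N-acylation blocks the reaction. Record spectra after 18–24 hours at room temperature. With alanine ethyl thioester, expect a fifth to a quarter of adenosine or cytidine to become ester.

Findings differ among laboratories, so validate the model in the first run. Treat 20 mM adenosine, 20 mM 5′-AMP and a short RNA duplex separately at a verified pH of 6.5, and compare the amounts and positions of ester. Repeat this comparison for other thioesters or pH values, or when introducing magnesium or ice.

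For the duplex reaction, incubate 0.5 µM labelled strand and 0.6 µM complement with 200 mM thioester in 500 mM KCl and 200–400 mM MES, pH 6.5, for 16 hours. Pairing suppresses the extensive internal 2′-acylation that single strands undergo. Confirm the site with a 3′-phosphate-ended control, which gives very little product. Add 30 equivalents of competitor strand for 5–10 minutes, quench, and run a denaturing gel in pH 5.2 acetate buffer pre-cooled to 1 °C. Keep the duplex design constant, because a template overhang gives up to about half again as much terminal ester as a nick.

If the eventual target is full-length tRNA, test it directly before scaling up. If adenosine diverges markedly from the duplex or forms appreciable 5′-ester, rank the panel on duplex RNA. Otherwise, rank it on the nucleoside and retest every hit on the duplex.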